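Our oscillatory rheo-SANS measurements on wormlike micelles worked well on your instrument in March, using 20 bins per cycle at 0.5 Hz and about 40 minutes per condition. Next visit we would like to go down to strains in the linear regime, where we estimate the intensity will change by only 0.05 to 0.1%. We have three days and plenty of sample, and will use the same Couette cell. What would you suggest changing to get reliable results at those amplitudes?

Check the geometry first. In the usual radial and tangential Couette views, symmetry cancels the response linear in strain, leaving a quadratic signal at twice the drive frequency. If your estimate was scaled linearly from March, it may be much too optimistic. The linear signal lies in the flow-gradient plane and needs a 1-2 shear cell, so ask about one now.

With your present cell, I would do the following:

- Budget about 200 million counts in the analysed region to see a 0.05% amplitude at five sigma. That takes roughly an hour at 50,000 counts per second, or six at 10,000.
- Relax the collimation and use one detector setting, keeping dead time to a few percent and minimizing leakage past the beamstop.
- Record events and the measured strain, then fit the first two harmonics over broad Q bands. Normalize to the monitor, never a beam spot.
- Compare flow and vorticity sectors, which cancels fluctuations common to both.
- Run a Newtonian scatterer with identical motion, framing and beamstop and comparable statistics to reveal wobble or pickup, and interleave rest runs with the trigger running. Some multiwire detectors have their own frame-locked modulation, as large as your signal and varying between rows, so sectors need not cancel it. If this blank oscillates, subtract its sine and cosine coefficients on a common scale.
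- Use a solvent trap and hold temperature within 0.1 °C.

Spend the first half day on controls and one March condition, then halve the strain stepwise. Each halving of a quadratic signal costs sixteen times the counting, so if it fades, extrapolate from the lowest few reliable amplitudes.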